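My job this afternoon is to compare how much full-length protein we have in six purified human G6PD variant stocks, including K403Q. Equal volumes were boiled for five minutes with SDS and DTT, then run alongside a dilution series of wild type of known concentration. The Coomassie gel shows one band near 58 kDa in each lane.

Defective G6PD can persist as a slow dimer when loaded without heat, SDS or reductant, while functional enzyme mostly dissociates. Reports of that differ between labs, so I would check such a band against activity. These samples, however, were boiled in SDS and DTT, which takes the oligomers apart. Ordinary densitometry is right here. I will box each band, subtract background, and read its amount from the linear range of the wild-type standards. Dividing by the stock volume loaded gives me each concentration.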